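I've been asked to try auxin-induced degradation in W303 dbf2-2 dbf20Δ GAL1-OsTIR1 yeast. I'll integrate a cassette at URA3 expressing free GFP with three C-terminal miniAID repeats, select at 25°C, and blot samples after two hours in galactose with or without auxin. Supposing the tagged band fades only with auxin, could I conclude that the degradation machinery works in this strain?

A degron going into a strain with a fragile essential kinase makes me pause. An extension can spoil its carrier's contacts, and a protein that barely does its job may then fail. Fused to dbf2-2 in this background, either one or three repeats are lethal even uninduced, probably for that reason, and the downstream bypass CDC14-TAB6-1 has to go in first.

But that requires the tag to sit on the kinase. Mine sits on GFP, expressed from another locus, and Dbf2-2 remains exactly as it was. I'll transform the strain directly, with no bypass, and compare equally loaded lanes. Auxin-dependent loss of the band would show that the machinery works on this reporter.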